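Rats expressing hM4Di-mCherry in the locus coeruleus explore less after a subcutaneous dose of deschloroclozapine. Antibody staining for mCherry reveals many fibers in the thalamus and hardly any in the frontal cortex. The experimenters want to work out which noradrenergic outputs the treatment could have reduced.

Answering "mainly thalamic" could overstate specificity. A fiber appears only if it belongs to a transduced neuron and carries enough tagged receptor. Inhibition through the cell body requires no axonal receptor. Visible fibers are therefore a subset of exposed fibers, even after amplification.

To see the remainder, remove the dependence on receptor transport. Express unfused mCherry under matched conditions, confirm similar cell-body labeling, and stain and image identically. Count any additional territory as potentially affected. The gap is poorly characterized and needs checking for each construct. Until then, cortical involvement remains open.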